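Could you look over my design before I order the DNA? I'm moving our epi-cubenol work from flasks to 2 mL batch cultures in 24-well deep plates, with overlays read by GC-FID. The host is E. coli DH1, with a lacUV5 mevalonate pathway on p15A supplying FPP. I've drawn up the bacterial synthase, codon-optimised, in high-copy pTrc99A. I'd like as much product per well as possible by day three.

Titres from mevalonate-fed strains often reflect how much synthase is present, in wells as in flasks, and high-copy trc can supply too little even after codon optimisation. Order the synthase under T7 on a ColE1-type plasmid, and switch to DH1(DE3), since plain DH1 lacks T7 polymerase. Leave your moderate upstream plasmid alone. Extra IPTG induces both modules, so it cannot balance them independently. You might triple your product, but few enzymes have been tested, so include trc wells with the identical host and upstream plasmid.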